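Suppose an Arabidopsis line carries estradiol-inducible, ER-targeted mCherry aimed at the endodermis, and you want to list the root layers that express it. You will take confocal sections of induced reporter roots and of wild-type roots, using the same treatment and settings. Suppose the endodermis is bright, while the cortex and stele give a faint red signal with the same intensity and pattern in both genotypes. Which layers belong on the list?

Begin with what the detector collects. In a reporter root, each cell contributes background plus any mCherry fluorescence. In a wild-type root, it contributes background alone. For matching tissues at matching settings, it follows that:

mCherry signal = reporter root signal − wild-type signal.

A positive remainder can need further interpretation. With one estradiol-inducible ER-mCherry cassette in Arabidopsis roots, neighbors of expressing cells acquire a weak nuclear and cytoplasmic halo that fades with distance. Counting those neighbors risks making the domain too wide, and a boundary is then better drawn with ER-targeted CFP.

That halo, whatever produces it, is signal in excess of wild type. In the cortex and stele described here, the two terms are equal, so the remainder is zero within measurement noise. There is no extra fluorescence to explain, and the faint red is ordinary autofluorescence.

The usual analysis therefore applies. Measure wild-type background for each layer, subtract it, and score the cells that remain clearly positive. Keep the mCherry line and list the endodermis as the only layer with detectable expression.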